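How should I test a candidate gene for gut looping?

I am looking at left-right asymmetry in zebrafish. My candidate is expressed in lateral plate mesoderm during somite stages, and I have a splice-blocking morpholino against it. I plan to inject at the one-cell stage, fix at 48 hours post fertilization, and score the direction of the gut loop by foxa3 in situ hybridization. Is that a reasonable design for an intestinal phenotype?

Yes, inject as planned. Delivery becomes a problem when the experiment falls around 6–8 days, after most of the effect of an egg injection has gone. At that age, a bath of 20 µM ordinary morpholino can partially silence genes in the mid-intestinal enterocytes that pinocytose swallowed fluid.

Your experiment ends at 48 hours, well within the normal working period of injected oligo. The embryos are not yet feeding, and uptake from the gut lumen would not serve a mesodermal target anyway.

Inject about 1 nl into the yolk at the one-cell stage, and titrate to the lowest dose that disrupts splicing. Keep uninjected and control-injected siblings. Check the transcript by RT-PCR during somite stages and again at your endpoint.

Score loops as leftward, straight or reversed without knowing the treatment. Match embryos by developmental stage, because a delayed gut can look unlooped. Finally, support any phenotype with a second, nonoverlapping oligo and, ideally, a mutant, since general toxicity can also disturb laterality.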